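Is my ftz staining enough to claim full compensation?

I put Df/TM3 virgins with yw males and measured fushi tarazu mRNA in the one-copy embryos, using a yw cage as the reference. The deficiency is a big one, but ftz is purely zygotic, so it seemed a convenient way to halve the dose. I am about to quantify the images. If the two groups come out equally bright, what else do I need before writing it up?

Most people would add embryos to tighten the error bars, but that cannot fix having different mothers. A big deficiency can change the eggs a female lays and push up even purely zygotic expression, so equal brightness could hide partial compensation. Cross Df/TM3 males to yw virgins while repeating your original cross. Divide each one-copy mean by the yw mean to get R, then calculate recovery as 2R − 1. Show both directions, and claim full compensation only if R is convincingly near 1 with yw mothers.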